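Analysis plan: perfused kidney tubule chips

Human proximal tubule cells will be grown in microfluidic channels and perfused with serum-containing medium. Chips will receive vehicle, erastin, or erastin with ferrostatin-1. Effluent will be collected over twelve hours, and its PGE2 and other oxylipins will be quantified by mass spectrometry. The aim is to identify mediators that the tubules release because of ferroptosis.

Effluent concentrations reflect what the medium supplies, plus what cells make, minus what they consume. Ferrostatin-1 can reduce prostaglandin output even from healthy cells, so matching vehicle would not establish ferroptosis dependence. We will therefore add ferrostatin-only chips and compare erastin/vehicle with co-treatment/ferrostatin-only, testing the interaction on log concentrations. Rescue requires the second ratio to be near one and clearly below the first. We will also perfuse empty chips and claim release only where erastin effluent exceeds both vehicle and empty-chip effluent, since dying cells may merely stop consuming oxylipins.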